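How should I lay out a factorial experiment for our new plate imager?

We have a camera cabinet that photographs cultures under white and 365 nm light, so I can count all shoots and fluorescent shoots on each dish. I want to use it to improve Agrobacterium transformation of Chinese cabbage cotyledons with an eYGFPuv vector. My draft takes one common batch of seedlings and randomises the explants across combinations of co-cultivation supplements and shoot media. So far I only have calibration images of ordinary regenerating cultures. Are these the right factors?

Your common batch of seedlings leaves out a valuable factor, which is the germination medium. Split the seed before sowing, with half on 50 µM tenoxicam and half on solvent alone. This immunity-dampening compound can give a third or so more shoots after infection when the seedlings grow on it. Expect nothing from adding it at co-cultivation or shoot induction, so your draft could wrongly dismiss it. Test any other supplement at all three stages separately, too.

Make NAA your second factor, using your current concentration and several above it at constant cytokinin. Inoculate the whole grid. Infection can remove one to two thirds of the shoots and raise the auxin requirement, so your calibration cultures cannot identify the best medium. Keep an uninfected reference just to measure that loss.

Ideally, give each combination three replicates of 50 explants, sowing each replicate separately from sterilised seed. Use no tenoxicam after germination. Remove the cotyledons, give the petioles a dip of about two seconds in bacteria at OD600 0.2, and co-cultivate for three dark days at 23 °C. Next, place about ten per dish on your NAA series, with cytokinin, silver nitrate and an antibiotic to clear Agrobacterium. Grow them at 25 °C under a 14-hour day. Skip kanamycin and hygromycin, since they cost shoots and your 365 nm channel will reveal the positives.

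Take the images at 25–30 days. All shoots divided by explants gives regeneration efficiency, and fluorescent shoots divided by explants gives transformation efficiency. Save the explant positions, because a cluster may be a single event, then root and genotype the fluorescent shoots.

Support for this timing is limited to one dose, and the gain refers to total shoots. Your solvent groups will show whether it holds in your genotype. The dip and incubation settings are workable, but they are not established optima.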